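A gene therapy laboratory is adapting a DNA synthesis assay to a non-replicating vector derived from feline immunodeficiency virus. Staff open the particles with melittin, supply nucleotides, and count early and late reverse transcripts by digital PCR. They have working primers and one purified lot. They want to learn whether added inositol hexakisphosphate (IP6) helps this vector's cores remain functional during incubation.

Most people would first find the least melittin that gives abundant DNA, then test IP6 there. To see the weakness, split late yield into A, made without supplementation, and B, the extra made with IP6. Then:

R = supplemented / unsupplemented = (A + B) / A.

Optimizing yield constrains only A + B. If leftover membrane protects cores, it moves output from B into A, pulling R toward one without changing the total. Thus both yields must be followed as melittin rises.

Fix input and buffer. Test 1, 2.5, 5, 10 and 20 µg/mL with and without 40 µM IP6 for 16 hours at 37°C, including controls omitting melittin or dNTPs. Count both products, confirm that A requires dNTPs, and calculate R, which is a lower bound when A is at background. Choose a high plateau with strong supplemented yield, provisionally near 10 µg/mL.

For HIV-1, limited evidence places the trouble below about 2.5 µg/mL at 50 nM capsid protein. Neither that threshold nor the proposed mechanism is established for this vector, so look for A falling while A + B holds.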